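Can the wrong challenge conceal a real defect? Prostate cancer cells on an androgen receptor blocker gather RNA and protein into granules when stressed, and knocking down the receptor slows this. Under the customary harsh stress the delay disappears, probably because help is no longer needed. Mild stress and early sampling reveal it.

The general point is that a weakness shows only under conditions that make the weakened part limiting.

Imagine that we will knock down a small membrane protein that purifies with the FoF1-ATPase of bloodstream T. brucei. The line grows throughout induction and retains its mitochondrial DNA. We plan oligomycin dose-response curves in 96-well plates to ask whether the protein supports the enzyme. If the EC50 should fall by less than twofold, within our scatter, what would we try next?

We would be judging a part by whether the whole system copes, and systems with capacity to spare cope with a great deal. Our protein stands where the receptor stood, and survival replaces granule formation. This ATPase has a large reserve, and even severe subunit depletion moves the oligomycin EC50 only about twofold. We could easily dismiss a true subunit.

Here the comparison runs out. Gentler dosing won't help, since our curve already includes low doses. Change the target: use carboxyatractyloside to block the ADP/ATP carrier that feeds the enzyme. In the few strong knockdowns characterised, expect a shift of tenfold or more. Perhaps scarce complexes cannot tolerate scarce ATP, but that is unproven. After four days of induction, plate induced and uninduced cells together across four orders of magnitude, reaching millimolar concentrations. Compare resazurin EC50s, and follow any hit with blots for assembled complexes and the carrier.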